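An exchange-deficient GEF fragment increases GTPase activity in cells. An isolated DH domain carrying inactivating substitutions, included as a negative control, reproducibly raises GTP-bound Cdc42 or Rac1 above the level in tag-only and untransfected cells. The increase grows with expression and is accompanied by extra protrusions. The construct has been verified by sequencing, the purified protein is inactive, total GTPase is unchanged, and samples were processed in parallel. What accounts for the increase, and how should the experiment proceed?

The likeliest explanation is that the dead domain frees endogenous GEFs from an inhibitor. Inactivating substitutions remove exchange activity but can leave other binding surfaces intact. Nonmuscle myosin II is the leading candidate, since it can bind and inhibit the DH domains of Dbl-family GEFs such as βPIX, Tiam1 and kalirin. Excess fragment would compete for those sites and release active GEFs, explaining both the dose dependence and the protrusions. This may not hold for every GEF or cell type, so confirm it in your cells.

Less likely, the fragment could oligomerize with an endogenous GEF and relieve its autoinhibition, or retain some activity in cells that the purified assay misses. The first predicts association with that GEF, while the second predicts that additional substitutions in the GTPase-binding surface will abolish the effect.

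Test competition first. Immunoprecipitate myosin IIA and IIB from cells expressing tag alone or low and high amounts of fragment, and blot for the fragment and endogenous GEFs. The fragment should appear as the GEFs disappear. Active Cdc42 can itself dissociate the complex, apparently through PAK1, so check that displacement persists with dominant negative PAK1. In parallel, measure GTP loading of both Cdc42 and Rac1 after 30 to 60 minutes in 25 to 50 µM blebbistatin, which also releases GEFs from myosin. The drug should raise the control and leave little for the fragment to add. Include an active GEF to show that the assay has not simply saturated.

Then knock down the displaced GEF, starting with βPIX if it is abundant. Loss of the response, restored by a resistant construct, would identify the source of the exchange activity. Several GEFs may be released, so one knockdown may not suffice. If myosin binding is unchanged, compare fragment and tag-only pulldowns by mass spectrometry to find other partners.

For the main experiment, use tag alone as the baseline and report the mutant as a noncatalytic effect. Compare active and dead domains at matched, low expression, since the active domain probably displaces GEFs too. To test whether catalysis is required, deplete the endogenous GEF and rescue with full-length wild-type or dead protein at near-native levels.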